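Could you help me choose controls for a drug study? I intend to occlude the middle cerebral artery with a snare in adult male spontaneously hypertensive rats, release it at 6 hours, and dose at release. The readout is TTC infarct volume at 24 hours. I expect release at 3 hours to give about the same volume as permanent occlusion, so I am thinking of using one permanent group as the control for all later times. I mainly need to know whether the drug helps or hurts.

Using permanent occlusion as the worst case is common, but the plateau at 2 to 4 hours does not guarantee a plateau afterward. Release at 6 hours can yield roughly 1.5 times the permanent volume in your model, which could hide a benefit or pass for toxicity. Findings differ from lab to lab, so I would proceed as follows.

First, randomize untreated rats to 6-hour release or permanent occlusion with sham release. Confirm reflow by eye, match anesthesia and feeding, and measure infarct and swelling blind 24 hours after onset.

Size that pilot at about 16 × (SD / difference)² + 1 per group, for 80 percent power at a two-sided 5 percent level. Start with an SD of 40 to 45 mm³ and a difference of half your permanent volume.

If release gives larger infarcts, add an endpoint at 7 days or later before claiming greater tissue loss. If it doesn't despite reflow, drop the allowance for it.

For the main study, keep your permanent group, add vehicle rats released at 6 hours, and test the drug against those.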